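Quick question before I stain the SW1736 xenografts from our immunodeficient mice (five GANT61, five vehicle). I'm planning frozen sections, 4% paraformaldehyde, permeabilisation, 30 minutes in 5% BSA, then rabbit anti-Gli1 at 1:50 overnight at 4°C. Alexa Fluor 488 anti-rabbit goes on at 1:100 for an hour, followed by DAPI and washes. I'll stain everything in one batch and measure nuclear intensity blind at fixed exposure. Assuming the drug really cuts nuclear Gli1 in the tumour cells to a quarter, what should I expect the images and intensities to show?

Measured nuclear intensity will be specific Gli1 signal plus background from autofluorescence and nonspecific antibody binding. Both antibodies are fairly concentrated, so some sticking is plausible. However, a rabbit primary avoids the mouse-on-mouse problem, the sections are blocked, and background should be similar across one batch. It would mainly compress the difference. For illustration, specific signals of 100 and 25 with a background of 20 give 120 and 45, a ratio of about 0.38. Even background equal to the entire vehicle signal gives about 0.63, so it would need to be several times that signal to hide the effect. This is unlikely with a working antibody. A secondary-only section estimates part of the background, though not off-target binding by the primary.

Mouse stromal nuclei and necrotic areas could also dilute the difference, but should contribute little if measurements come from viable, tumour-rich regions.

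Vehicle tumours should therefore show clear green signal over DAPI-positive tumour nuclei, and GANT61 tumours visibly dimmer nuclei, with some diffuse or cytoplasmic fluorescence remaining. With unsaturated exposures, raw treated intensity might be roughly a third to a half of vehicle, moving towards a quarter after background subtraction.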